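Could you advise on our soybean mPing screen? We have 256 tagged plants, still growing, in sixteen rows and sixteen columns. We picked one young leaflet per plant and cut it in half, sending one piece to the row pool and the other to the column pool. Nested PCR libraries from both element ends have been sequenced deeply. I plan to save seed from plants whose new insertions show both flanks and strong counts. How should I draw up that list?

Both pools received the same leaflet, so a somatic sector can appear in a row and a column just as a germinal insertion does. Resample one axis from a branch on the opposite side of each plant, and sequence it with the same protocol.

Strong counts and paired flanks cannot substitute for that. Amplification depends so heavily on the individual junction that an inherited insertion may be faint or lack one end entirely, while a favorable somatic junction looks convincing. What you can rely on is that the same junction amplifies similarly in different libraries.

With the new data, combine each site's two ends at one coordinate, allowing either to be absent. Multiply counts by the mean pool total over that pool's total. Set a threshold just above the stray counts in unrelated pools, and list sites passing it in exactly one row and one column, even if those counts are unequal. Sites confined to one axis are probably somatic.

Finally, test offspring, including weak and single-flank candidates, because presence in two branches only suggests transmission.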